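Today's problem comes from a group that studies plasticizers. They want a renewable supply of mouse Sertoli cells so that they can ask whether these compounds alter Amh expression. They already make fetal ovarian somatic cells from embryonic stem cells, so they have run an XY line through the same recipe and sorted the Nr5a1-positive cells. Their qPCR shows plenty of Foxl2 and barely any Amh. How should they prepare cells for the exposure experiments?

A hasty screen would report effects on Sertoli cells while actually measuring ovarian-like cells, because a Y chromosome does not redirect this recipe. WNT inhibition does. Four days after aggregation, give the cultures 20 μM IWR1 alongside the usual 20 ng/mL BMP4 and 2 ng/mL FGF9, preferably in 10% KnockOut Serum Replacement. You may remember that BMP favors the ovary in embryos, but leave it in, since functional Sertoli-like cells develop with it present. Collect around day 8, and confirm that Amh has risen and Foxl2 has fallen before exposing anything.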